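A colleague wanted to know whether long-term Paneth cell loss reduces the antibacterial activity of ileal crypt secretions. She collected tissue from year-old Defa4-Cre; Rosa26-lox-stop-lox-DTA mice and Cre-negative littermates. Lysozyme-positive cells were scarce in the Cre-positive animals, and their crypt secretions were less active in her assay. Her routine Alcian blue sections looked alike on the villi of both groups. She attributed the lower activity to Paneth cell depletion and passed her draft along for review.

The usual approach is to assign a phenotype to the cells that the driver targets, and its flaw is that a constitutive model can lose that specificity with age. When Defa4-Cre deletes Atoh1, older mice can lack goblet and enteroendocrine cells as well as Paneth cells in the small intestine, although the colon is spared. Evidence for this is limited. One untested explanation is that occasional recombined stem cells survive and establish crypts that cannot make those lineages.

Her cross, however, uses a DTA allele, which kills the cells that recombine it. A stem cell that activated the allele would die and be replaced by unrecombined neighbors. The surviving epithelium has intact Atoh1, so there is no source of crypts unable to specify secretory cells. The unchanged goblet staining on the villi agrees with this.

Her interpretation is therefore appropriate. She should report Paneth counts per crypt, normalize antibacterial activity to the number of crypts, and compare genotypes with the mouse as the experimental unit. The draft can go forward as a Paneth depletion experiment.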